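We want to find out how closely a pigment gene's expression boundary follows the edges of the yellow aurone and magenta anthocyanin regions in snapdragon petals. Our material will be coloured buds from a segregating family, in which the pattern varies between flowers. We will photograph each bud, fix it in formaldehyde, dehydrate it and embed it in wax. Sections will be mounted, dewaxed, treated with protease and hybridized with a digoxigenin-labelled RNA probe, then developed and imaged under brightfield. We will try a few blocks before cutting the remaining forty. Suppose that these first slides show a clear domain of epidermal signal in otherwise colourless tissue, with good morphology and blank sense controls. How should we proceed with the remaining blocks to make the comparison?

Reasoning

Colourless tissue means that the finished slides show only one of the two boundaries being compared. The expression domain itself looks credible. Endogenous enzyme activity, nonspecific sticking or residual pigment mistaken for stain should also appear with the sense probe, and those controls are blank. Good morphology argues against an edge created by lost epidermis.

The bud photographs might seem to supply the pigment edges, but petals are curved, folded and overlapping, and they shrink during embedding. A thin section could be misplaced on a surface photograph by many cell widths, enough to invent an offset or hide one. Sibling flowers cannot fill the gap because the pattern segregates. Each bud needs its own pigment record, ideally in the plane of the section.

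Whether that is still possible depends on when the colour disappears. Aurone and anthocyanin glycosides are soluble vacuolar pigments, so fixation and alcohol dehydration may extract them. However, the trial slides have also passed through dewaxing, protease, hot hybridization and long washes, and a thin section leaches far faster than a whole bud. Their lack of colour does not establish that the blocks are colourless. Any pigment surviving in wax could mark the edges in the very cells later hybridized, and routine processing would risk erasing it unrecorded.

The forty blocks should therefore wait until the cut faces and untreated sections of the trial blocks have been inspected for both colours, using the bud photographs to check that pigment has not spread. Then photograph each block face and mounted section before dewaxing, and align those images with the same sections after development, using cell outlines and veins. Pigment survival is uncertain, but continuing unchanged would very probably prevent a precise comparison. If either colour is already gone, the serial block images will allow only approximate mapping to the bud photograph, and a cell-level answer for that pigment will require fresh buds.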